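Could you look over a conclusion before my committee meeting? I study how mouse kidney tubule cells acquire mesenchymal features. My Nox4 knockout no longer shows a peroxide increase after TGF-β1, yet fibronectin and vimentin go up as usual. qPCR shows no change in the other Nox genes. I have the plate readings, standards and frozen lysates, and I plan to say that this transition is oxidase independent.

Hold that claim until you know how much peroxide the knockout makes. Cells can lose the induced increase while their baseline climbs. Nox1 can maintain that output with steady expression while p22phox, a subunit shared by Nox1–4, rises. Your qPCR would miss this.

1. Use your standards and protein measurements to calculate H₂O₂ / (mg protein × hours). Compare all four genotype and treatment groups on one axis. This matters most, because low, flat output means depletion, whereas high, flat output suggests another source.
2. Probe the lysates for p22phox, Noxo1, Noxa1 and Rac1. Keep every detectable oxidase under consideration.
3. Transiently silence Nox1, if expressed, in the knockout, alongside a non-targeting control. Both peroxide and marker induction must fall.
4. Confirm with single and paired knockdowns in unedited cells and another line.

Findings differ among laboratories, and p22phox is only a suspected driver, so let these tests decide for tubule cells. For now, tell your committee that losing Nox4 alone was insufficient to block the transition.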